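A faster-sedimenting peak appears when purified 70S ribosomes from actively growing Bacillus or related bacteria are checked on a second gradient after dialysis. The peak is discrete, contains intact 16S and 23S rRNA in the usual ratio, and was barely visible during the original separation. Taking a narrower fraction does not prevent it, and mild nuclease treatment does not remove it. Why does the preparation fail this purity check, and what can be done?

The peak is most likely 70S dimers, at roughly 100S, forming after you take the fraction, which is why a narrower cut cannot help. The rRNA ratio fits whole ribosomes, and nuclease resistance argues against ordinary polysomes. Two causes are worth testing:

- The likelier is copurified long-form hibernation promoting factor (HPF), since these bacteria contain some even during active growth. It is itself a dimer, so a ribosome carrying it can sediment at 70S with a spare binding domain and probably capture a vacant ribosome later. Exactly when they pair is uncertain. To reduce carryover, harvest earlier, chill quickly and wash through a cushion containing 0.5 to 1 M ammonium chloride. A strain lacking HPF or its C-terminal dimerization domain is the lasting fix.
- Ribosomes can also associate reversibly as dialysis lowers the salt or raises the effective magnesium, especially in concentrated samples. Try 100 to 150 mM ammonium chloride with 6 to 10 mM magnesium, omit polyamines, and use a quick desalting column.

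To distinguish them, test the 70S fraction and the fast peak for HPF by mass spectrometry or immunoblot. Also run the dialyzed sample as it is, diluted tenfold, and returned to the original buffer without sucrose. HPF in both fractions implicates the factor, while loss of the peak gives you a working condition without ruling HPF out. If dimers persist, separate the subunits at about 1 mM magnesium, purify them and reassociate.

Keep the batch, because reversible dimers may disappear at working concentration, but do not assume it is a dimer-free control. Repeat the check in your assay buffer after 10 minutes at 37 °C, and test tRNA binding too, since HPF can also block monomers.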